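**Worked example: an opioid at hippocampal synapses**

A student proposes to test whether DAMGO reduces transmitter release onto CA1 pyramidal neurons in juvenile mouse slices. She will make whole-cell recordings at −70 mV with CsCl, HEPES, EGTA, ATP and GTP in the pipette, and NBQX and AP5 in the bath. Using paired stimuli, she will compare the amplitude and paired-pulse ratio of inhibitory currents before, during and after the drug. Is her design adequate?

Opioid experiments in these neurons need particular care when the signal is an AMPA current. A pipette without spermine lets that current grow and can conceal its enhancement by tianeptine or a δ agonist. Such work calls for 100 µM spermine and, because laboratories' findings differ, a comparison with and without it under GABA-A blockade.

Here, however, NBQX blocks the AMPA receptors. The student is measuring GABA release through isolated inhibitory currents, and a standard internal serves that purpose.

She should obtain a stable baseline, apply DAMGO, and wash it out, monitoring series resistance throughout. For each period, she should average the first and second responses separately, then divide the second mean by the first to obtain the paired-pulse ratio. Vehicle recordings of equal length will reveal any drift. A reversible fall in the first response, together with a higher ratio, would support a reduction in release probability.

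Her design is sound, and she should carry it out with the pipette solution she has chosen.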